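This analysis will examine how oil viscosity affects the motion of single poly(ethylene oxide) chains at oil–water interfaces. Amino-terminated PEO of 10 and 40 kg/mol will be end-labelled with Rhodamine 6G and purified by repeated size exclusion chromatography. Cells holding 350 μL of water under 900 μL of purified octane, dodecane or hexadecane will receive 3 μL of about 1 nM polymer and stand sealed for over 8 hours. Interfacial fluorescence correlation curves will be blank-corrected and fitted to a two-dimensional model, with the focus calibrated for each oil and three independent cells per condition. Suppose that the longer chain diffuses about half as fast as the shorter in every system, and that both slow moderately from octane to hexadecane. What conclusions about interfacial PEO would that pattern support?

Fluorescence correlation follows the label, so one concern is that Rhodamine 6G holds the chain at the interface. PEO, however, is itself surface-active at alkane–water boundaries. These chains contain roughly 230 and 910 repeat units, and even a fraction of kT per contacting unit adds up to tens of kT or more. A single dye is unlikely to rival that. Free dye is also an unlikely source of the signal, given the repeated purification and the dependence on chain length.

Crowding could also alter the scaling, but the dose is only about 3 femtomoles. Complete adsorption onto roughly a square centimetre would give about 20 chains per square micrometre, far below overlap for coils of this size.

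A twofold slowing for a fourfold increase in mass corresponds to diffusion scaling approximately as the inverse square root of chain length. Independent friction on every segment would instead give a fourfold slowing. Oil viscosity rises about sixfold from octane to hexadecane, but the sum of the oil and water viscosities rises only about threefold. Moderate slowing is therefore expected for a chain dragging both liquids, particularly if it lies mostly on the aqueous side.

The pattern supports isolated, adsorbed PEO chains diffusing as hydrodynamically coupled coils, with drag set by their overall size and contributed by both phases. Slowing well below threefold would suggest that water dominates the friction, consistent with hydrated loops. Two chain lengths give only an approximate exponent and cannot fix the conformation, but there is no good reason to attribute the adsorption to the label.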